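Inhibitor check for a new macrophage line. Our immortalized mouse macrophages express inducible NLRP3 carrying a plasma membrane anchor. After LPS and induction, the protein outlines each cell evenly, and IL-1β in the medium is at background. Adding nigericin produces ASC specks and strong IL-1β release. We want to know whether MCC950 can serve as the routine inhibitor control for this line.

Use MCC950 in the normal way. Resistance becomes a concern when a fusion partner packs NLRP3 into puncta that signal without a trigger, probably loosening the closed conformation that the drug stabilizes. This protein stays evenly distributed and silent until nigericin arrives, so expect it to be sensitive.

1. Prime and induce all wells together, so that they start with comparable amounts of NLRP3 and pro-IL-1β.
2. Add 0.1, 1 or 10 µM MCC950, or matched vehicle, 30 minutes before nigericin. This lets the drug reach the protein before activation.
3. Include wells without nigericin to establish background, and stimulate cells expressing unanchored wild-type NLRP3 with and without drug to verify the stock.
4. Collect every supernatant after the same stimulation period, because IL-1β accumulates over time.
5. Report IL-1β as 100 × treated/vehicle within each line, since absolute output differs between lines.

Read a dose-dependent decline as ordinary NLRP3 inhibition, and adopt the lowest dose that brings release close to background. The anchor alone gives no reason to add further inhibitors.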